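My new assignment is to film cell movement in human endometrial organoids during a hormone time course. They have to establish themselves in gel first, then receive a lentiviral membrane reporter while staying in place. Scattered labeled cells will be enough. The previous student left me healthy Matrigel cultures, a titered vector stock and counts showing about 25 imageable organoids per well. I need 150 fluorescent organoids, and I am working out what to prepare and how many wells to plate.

Most people would begin by adding vector to the existing domes, but set Matrigel allows almost no transduction. The change that matters most is to embed in a 1:1 mixture of Matrigel and dilute alginate microgels, which can take labeling from almost no organoids to most of them. I could not have predicted that from Matrigel's behavior or from bulk alginate's pore size, and the mechanism remains unsettled.

First, I will prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate, add acetic acid dropwise at 1:500, and stir overnight at 1,000 rpm. I will blend it for one minute, strain it through 100 µm, and pellet it at 20,000g for 20 minutes. Two overnight medium exchanges will neutralize and equilibrate the microgels before I pellet them again.

Next, I will mix the packed slurry 1:1 with Matrigel at 4 °C. Deep organoids grow poorly, so I will seed at a uniform depth near the surface, then set the gel at 37 °C for 5–10 minutes. It should relax about 95% of its stress within an hour at 10% strain. I will avoid extra alginate, because 1 wt% microgels stiffen the matrix and a 2:1 ratio slows relaxation, and either can alter organoid shape.

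Once the organoids are established, I will add vector to the overlying medium. The evidence covers only breast cancer organoids and one reporter, so I need a pilot of doses and exposure times with pure Matrigel, suspension-transduced and vector-free controls. After a few days, I will score the positive organoid fraction and the labeled cell fraction within each, across depths. If only the suspension cultures label, I will check dose, depth and microgel preparation.

Finally, I will divide the organoids needed by the product of organoids per well and positive fraction. A provisional 0.8 gives 150 / (25 × 0.8) = 7.5, or eight wells, which I will revise after the pilot. Should we later need uniform labeling, I will transduce in suspension and select before embedding.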